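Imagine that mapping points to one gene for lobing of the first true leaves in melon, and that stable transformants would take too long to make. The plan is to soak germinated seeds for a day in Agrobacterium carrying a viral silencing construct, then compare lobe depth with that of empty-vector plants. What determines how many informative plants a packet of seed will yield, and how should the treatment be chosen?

An informative plant must both survive and be silenced. From N treated seeds, with surviving fraction s and silenced fraction p among survivors, we get N × s × p plants. The quantity to maximise is therefore s × p, which a phytoene desaturase (PDS) marker estimates as bleached plants divided by seeds treated.

Soaking is the right route, since in melon it silences about twice as many plants as injection and acts earlier, though knockdown reaches only about two thirds.

If more bacteria always meant more silencing, the injection density of OD600 0.8–1.0 would be a safe choice. They don't. Soaked bottle gourd bleaches in about nine cases out of ten at 0.4, but about one in four at 1.0. Where melon peaks remains to be determined, so s × p must be measured.

Soak about 30 seeds each with PDS at 0.2, 0.4 and 1.0, include an empty-vector control, and count survivors and bleached plants three weeks after sowing. If every yield is low, check the inoculum and try peeling. If every yield is high, keep 0.4. Otherwise, test the lobing gene at the density with the largest s × p.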